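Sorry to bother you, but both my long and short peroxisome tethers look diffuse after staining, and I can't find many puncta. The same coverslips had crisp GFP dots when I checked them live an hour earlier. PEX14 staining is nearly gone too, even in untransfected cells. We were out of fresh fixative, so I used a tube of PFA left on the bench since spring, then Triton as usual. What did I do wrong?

The old PFA is almost certainly the culprit. Formaldehyde left at room temperature polymerises and oxidises to formic acid, so it fixes poorly, and Triton then extracts membrane proteins that haven't been crosslinked. Losing PEX14 in untransfected cells points to the processing, and the crisp live dots suggest your constructs are fine.

Repeat with 4% formaldehyde in PBS at pH 7.4, freshly made or diluted from a new methanol-free 16% ampoule. Fix for 15 to 20 minutes at room temperature, wash three times, then permeabilise with 0.1% Triton for 5 to 10 minutes. Refixing the old coverslips won't bring back what was lost.

To check it quickly, follow the GFP on one spare coverslip live, after fixation and after Triton. If the dots vanish on fixation, check the fixative's dilution and pH. If they survive fresh fixative but disappear with Triton, the detergent is too harsh or too concentrated. Remake it, or switch to about 25 µg/ml digitonin for five minutes. That leaves peroxisomal membranes largely intact, so it suits epitopes facing the cytosol, though antibodies won't reach matrix proteins.

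If you can't get fresh fixative in time, image the tethers live with a red peroxisomal marker such as mCherry-SKL. I'd avoid methanol, which can kill GFP fluorescence. When the new PFA arrives, freeze single-use aliquots at −20 °C so there's always a good backup.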